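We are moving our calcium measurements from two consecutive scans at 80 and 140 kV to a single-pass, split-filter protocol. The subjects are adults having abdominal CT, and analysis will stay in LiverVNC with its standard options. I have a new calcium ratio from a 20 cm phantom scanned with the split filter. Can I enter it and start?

The split filter matters because its ratio can fall with size, whereas sequential ratios can rise. LiverVNC's iodine correction overshoots for calcium either way. Sequential abdomens retain calcium and read about a fifth low, so recheck your older results. With your new protocol, the effective ratio apparently nears or crosses one, and calcium can saturate black or white.

Evidence is limited to one scanner, so measure the slope of low-energy against high-energy HU across calcium standards at head and abdomen sizes. Then disable the iodine beam-hardening correction, enter the abdominal slope and recalibrate.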